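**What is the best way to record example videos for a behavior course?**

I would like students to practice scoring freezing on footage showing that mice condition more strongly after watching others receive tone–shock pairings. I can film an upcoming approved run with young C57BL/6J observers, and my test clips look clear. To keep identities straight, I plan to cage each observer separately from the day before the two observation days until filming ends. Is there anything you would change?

**Best answer:** Use tail marks for identification and leave the observers in their familiar groups. In this strain, even that short spell of living alone can reduce freezing during their own conditioning, so your footage could understate the contrast you want to teach.

Keep cagemates together beforehand, reunite them overnight, and limit the solitary hold before conditioning to about 15 minutes. House controls identically. Support for this precaution is still limited, so score both groups blind and confirm the difference in your own animals before choosing representative clips.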